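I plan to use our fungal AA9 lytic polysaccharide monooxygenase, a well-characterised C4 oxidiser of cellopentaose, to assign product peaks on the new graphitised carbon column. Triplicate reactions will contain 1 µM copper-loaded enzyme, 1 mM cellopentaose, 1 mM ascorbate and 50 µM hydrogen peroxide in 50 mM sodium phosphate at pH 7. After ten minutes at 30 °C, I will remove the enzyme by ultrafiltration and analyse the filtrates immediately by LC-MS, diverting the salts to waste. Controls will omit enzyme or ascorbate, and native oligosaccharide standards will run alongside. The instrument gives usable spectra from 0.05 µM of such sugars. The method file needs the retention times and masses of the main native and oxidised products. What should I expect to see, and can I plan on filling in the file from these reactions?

The peroxide sets the approximate yield. At about one cleavage per molecule, 50 µM can give up to 50 µM each of native and oxidised fragments, with a little more possible from peroxide generated by ascorbate and air. That asks only fifty turnovers of each enzyme in ten minutes, which is comfortable for an LPMO on a good soluble substrate. Even a tenth of that yield would be a hundred times your detection threshold.

Peroxide can damage the reduced enzyme, but the dose is modest, and roughly 95% of the protective cellopentaose will remain. There is ample ascorbate to keep the copper reduced. Sugars this small pass through the ultrafilter, and diverting the phosphate protects the source. C4-oxidised products degrade in strong alkali, but neutral reactions analysed immediately avoid that difficulty.

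Expect a large cellopentaose peak, with cellotriose and an oxidised dimer, and cellobiose and an oxidised trimer, in proportions that depend on how your enzyme binds. As sodium adducts, native cellobiose, cellotriose and cellopentaose appear at m/z 365.11, 527.16 and 851.26. The C4 ketone is largely hydrated in water, so look for the oxidised dimer at 381.10 and trimer at 543.15, with their keto forms at 363.09 and 525.14.

Could those assignments mislead you? The hydrated products share nominal masses with potassium adducts of native sugars and with C1 aldonic acid adducts. However, your buffer is sodium based, the standards will show which adducts native sugars form, and the enzyme's C4 preference is established. The two controls will expose any contaminating oligomers or chemical oxidation. Graphitised carbon may split anomers or elute native and oxidised sugars close together, but extracted ion traces and the standards should let you follow each one.

Yes, you can plan on filling in the file from these reactions, taking the retention times from the runs themselves. I am confident the main products will be readily visible, though less sure of their ratio, and I would run it as written.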